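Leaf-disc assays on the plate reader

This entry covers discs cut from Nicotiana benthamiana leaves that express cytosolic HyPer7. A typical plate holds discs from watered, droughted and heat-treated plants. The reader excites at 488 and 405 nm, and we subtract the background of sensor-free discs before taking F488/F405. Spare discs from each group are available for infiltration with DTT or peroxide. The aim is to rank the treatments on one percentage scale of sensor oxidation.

1. Compare 10 mM DTT with mock infiltration at three minutes in every group, and reject DTT wherever it fails to lower the ratio. In redox-altered tissue it can oxidise HyPer7, so automatic per-group calibration can understate oxidation. Evidence for this is narrow, so test each stress.

2. Prepare discs co-expressing cytosolic ascorbate peroxidase (APX), with enzyme-free controls, to verify an independent floor. Take Rmin from whichever single treatment reproducibly lowers the ratio most. Never add DTT to APX discs, because the combination can raise it.

3. Read Rmax after three minutes in 10 mM peroxide, since the response can fade. Omit APX, which suppresses it, and confirm saturation over 0.1–10 mM.

4. If any group lacks a valid floor, apply watered wild-type endpoints throughout and label the scale accordingly. Match leaf stage and reader settings. If maxima differ, report ratios relative to watered mock instead.

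5. Calculate the operational index 100 × (R − Rmin)/(Rmax − Rmin). Check that resting means lie between the endpoints and that differences appear in raw ratios, because faulty references can create them.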